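Some reads in a library of RNA ends contain the sequence of the primer used to build it. Possibly the copying enzyme runs to the primer's free end and attaches the handle intended for true RNA ends. Such a byproduct would be captured and amplified like a real tag.

On a protein blot, likewise, the darkest band may be a product of handling. Proteins that cross a membrane many times can aggregate in heated detergent, and the aggregate is easily read as a natural, sugar-bearing form. Both procedures generate new species and display them among the originals.

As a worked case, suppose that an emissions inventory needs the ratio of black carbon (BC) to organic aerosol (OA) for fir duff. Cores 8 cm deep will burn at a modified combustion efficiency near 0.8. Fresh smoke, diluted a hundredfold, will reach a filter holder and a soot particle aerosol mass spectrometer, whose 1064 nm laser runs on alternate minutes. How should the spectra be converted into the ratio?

The sample must pass through an aggressive step to be seen, so some of what is seen may originate there. The laser takes the place of the enzyme or hot detergent, and smoldering supplies plenty of alterable organics. These probably char, and the resulting clusters are the false tags. Counting them can inflate the inventory's ratio roughly tenfold.

Analogy cannot say which ions to reject. The limited evidence points to C₅⁺, above all, and the larger clusters. Assign only C₁⁺–C₄⁺ to BC, constraining C₁⁺ from C₃⁺ by the calibrant's ratio. Divide their summed nitrate-equivalent mass by the collection efficiency and by a relative ionization efficiency based on those four ions. Take OA from the laser-on minutes only. Finally, measure thermal-optical elemental carbon (EC) and organic carbon (OC) on the filters, correct OC for adsorbed vapor, and compare BC/OA with EC/(1.8 × OC).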